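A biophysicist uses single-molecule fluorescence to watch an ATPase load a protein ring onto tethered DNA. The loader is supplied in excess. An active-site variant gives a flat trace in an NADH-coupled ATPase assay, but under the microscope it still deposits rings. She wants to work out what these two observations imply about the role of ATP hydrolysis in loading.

Most people would first equate the flat trace with absent hydrolysis. But consider how each signal arises:

ADP formed = ADP released + ADP retained.

The coupled assay sees only released ADP. If N loaders each split one ATP and keep the products, it reads zero while up to N rings load. Loading therefore cannot establish that hydrolysis is dispensable.

To recover the missing term, incubate complete loading complexes with alpha-labelled ATP, keeping loader in excess over nucleotide. Denature them, separate the nucleotides chromatographically, and measure total ADP against a loader-free control.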